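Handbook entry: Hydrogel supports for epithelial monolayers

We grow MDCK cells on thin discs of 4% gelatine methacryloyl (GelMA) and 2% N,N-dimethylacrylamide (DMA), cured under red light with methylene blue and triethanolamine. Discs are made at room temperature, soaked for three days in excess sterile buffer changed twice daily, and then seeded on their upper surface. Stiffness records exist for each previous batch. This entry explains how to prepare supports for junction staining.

DMA is a concern when cells are present during curing or washout. A short cure can leave most of it unreacted, and its toxicity rises strongly with temperature. Encapsulated cells therefore need curing and washing at about 4 °C before any warming. Here the cells arrive after days of washing, so ordinary temperatures are appropriate.

1. Cast and cure at room temperature as usual, because no cells are present to be harmed.
2. Hold a spare disc at 37 °C for an hour. Staying intact shows that it has crosslinked, since physically set gelatine would melt.
3. Complete every buffer change, because this removes the leftover monomer before seeding.
4. Check stiffness against the batch records. Chilling before curing stiffens some GelMA gels, so adding a cold step would require consistent timing and new measurements, with no benefit to these cells.
5. Equilibrate the discs in warm medium to replace the buffer, then seed and incubate at 37 °C.
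6. Confirm attachment the next day and stain at confluence, when junctions have formed.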